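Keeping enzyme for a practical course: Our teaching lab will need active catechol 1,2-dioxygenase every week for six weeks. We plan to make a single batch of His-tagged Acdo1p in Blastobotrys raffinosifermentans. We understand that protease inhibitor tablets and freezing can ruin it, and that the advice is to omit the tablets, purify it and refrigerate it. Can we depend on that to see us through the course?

The telling detail is that you are making His-tagged Acdo1p in its native host, exactly the preparation for which this procedure is established. Expect nearly full activity for about eight weeks.

1. Lyse freshly harvested cells cold, around pH 7.5, omitting cocktail and EDTA. Even cOmplete EDTA-free can cost more than nine tenths of the activity.
2. Purify by metal affinity straight away, because crude lysate drops to about half strength after a day at 4°C.
3. Desalt into PBS at pH 7.4. Do not skip this, since the buffer may contribute to stability alongside the removal of other cell contents.
4. Hold the whole batch at 4°C. A backup frozen in liquid nitrogen would be useless, as this destroys purified enzyme's activity too.
5. Keep EDTA, nickel, zinc and polyethylene glycols out of the class's assay solutions. Each takes away roughly three quarters or more of the activity at 1 mM.

Six weeks falls within the expected storage life, so prepare one batch just before the course and refrigerate it.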